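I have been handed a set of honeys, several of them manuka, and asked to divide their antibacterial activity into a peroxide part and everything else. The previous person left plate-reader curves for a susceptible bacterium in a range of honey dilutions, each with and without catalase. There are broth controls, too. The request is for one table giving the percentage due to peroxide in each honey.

My first instinct is to call everything catalase removes peroxide. But manuka contains methylglyoxal (MGO), and catalase can partly relieve inhibition by MGO alone, which would inflate my percentages. Nothing on these plates could reveal that.

So I need new plates that include artificial honey at each sample's MGO content, diluted like the real honey, with and without catalase.

What should I measure? Dilute manuka mostly lengthens lag, and the cultures catch up, so final density is little use. I'll record for 24 hours and time each well to 10% of the untreated maximum blank-corrected optical density. Subtracting the time for broth with the same catalase treatment gives the delay, D. Wells that never cross stay out of the calculation.

At each dose, I'll call the delay catalase removes from honey P, and the delay it removes from the MGO control R. My table will give a range, roughly (P − R)/D(honey) to P/D(honey). Unless P exceeds R beyond replicate error, I haven't shown a peroxide contribution. The adjustment is unvalidated, so I'll also assay peroxide directly.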